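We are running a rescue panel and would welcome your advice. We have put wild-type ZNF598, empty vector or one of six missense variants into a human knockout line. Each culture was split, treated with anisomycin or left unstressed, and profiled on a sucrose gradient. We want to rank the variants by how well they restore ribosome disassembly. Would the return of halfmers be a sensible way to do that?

No, because anisomycin generates halfmers without ZNF598, so even a dead variant could look active. Look for a restored shift out of polysomes and into both 60S and 80S. Measure each as a fraction of total ribosomal absorbance, and subtract the unstressed value from the anisomycin value to get Δ. Calculate percentage rescue as 100 × (Δvariant − Δempty)/(Δwild-type − Δempty). Average whichever of the three measurements separate your controls clearly beyond replicate noise, and list halfmers separately. This score is unvalidated for rescue panels, so first confirm that wild-type ZNF598 restores the shift.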